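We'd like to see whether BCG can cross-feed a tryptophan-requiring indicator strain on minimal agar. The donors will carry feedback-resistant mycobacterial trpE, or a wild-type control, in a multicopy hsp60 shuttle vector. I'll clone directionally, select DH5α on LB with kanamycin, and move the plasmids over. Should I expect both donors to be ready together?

Your route passes a constitutively expressed, deregulated enzyme through a cell meant only to copy DNA. That cell still bears the cost of the uncontrolled reaction, and may be unable to grow.

Here E. coli will express TrpE from hsp60, and the very overactivity you want in the donor could exhaust its chorismate or flood it with anthranilate. You may get your control promptly and never get the variant.

Feedback-resistant trpE in this arrangement can give no correct DH5α clones even when the wild type works. It is probably toxic, and rich medium and a missing partner subunit are no assurance against that. Have electrocompetent BCG ready, desalt the variant ligation into water, and electroporate it directly. Plate all the cells on 25 µg/mL kanamycin and wait three weeks. Before testing cross-feeding, confirm the BCG colonies by PCR across a vector-insert junction and by sequencing the amplified promoter and insert.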